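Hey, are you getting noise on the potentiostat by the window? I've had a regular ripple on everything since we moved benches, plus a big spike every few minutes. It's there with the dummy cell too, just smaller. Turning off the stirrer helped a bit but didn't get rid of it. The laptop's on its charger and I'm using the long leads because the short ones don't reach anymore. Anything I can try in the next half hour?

That sounds like mains pickup through the long leads or charger, plus something switching on and off nearby to cause the spikes. Since the dummy cell shows it too, start with the electrical setup.

Leave the dummy connected, record current at a fixed potential, and change one thing at a time. First, pull the charger out of the laptop and run on battery. Then unplug the stirrer at the wall, since it can still contribute when switched off. Bundle the cell leads together, away from power cables, or move the potentiostat close enough to use the short ones. If ripple remains, put the dummy in a Faraday cage or foil-covered box connected to the instrument's ground, with no clips touching the metal. A period of 20 ms (50 Hz) or 16.7 ms (60 Hz) points to mains, though slow sampling can make it look like a slower wave.

While that runs, listen for a fridge, water bath or air conditioner clicking on as a spike appears. If they coincide, move the potentiostat to a socket on another circuit, since the neighbouring one probably shares the wiring. Give it ten minutes before deciding the spikes have gone.

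Then reconnect the real cell. If only that is still noisy, check the reference for a trapped bubble, blocked frit or corroded clip, since high resistance there magnifies pickup. Swapping in a spare is the quickest test.

If you need data before it's solved, use the mains rejection setting or average each point over a whole mains cycle. That won't remove the spikes, so for important runs I'd borrow the old bench and use the short leads.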